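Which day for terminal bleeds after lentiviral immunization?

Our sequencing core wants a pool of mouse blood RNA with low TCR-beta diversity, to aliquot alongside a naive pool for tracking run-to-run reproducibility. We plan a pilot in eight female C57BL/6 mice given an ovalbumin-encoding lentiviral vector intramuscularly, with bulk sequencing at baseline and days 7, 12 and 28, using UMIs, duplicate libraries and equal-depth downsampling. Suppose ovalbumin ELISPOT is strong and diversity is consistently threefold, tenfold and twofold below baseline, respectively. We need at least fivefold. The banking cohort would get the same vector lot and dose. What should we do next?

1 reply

Of your three time points, only day 12 clears fivefold, and that timing fits a T cell response expanding and then contracting after lentiviral immunization. UMIs, duplicate libraries and equal depth make a PCR or sampling artefact unlikely. Activated cells may contribute extra TCR transcripts, and some clones may recognize vector components, but neither matters for an RNA reference. Keeping the same lot and dose also makes a large shift in timing unlikely.

The harder issue is that the pilot measures individual mice, while the core wants a pool. Even inbred animals responding to one epitope expand largely different TCR-beta sequences, with some shared clones. Mixing eight mice dilutes each private expansion eightfold. The naive pool gains diversity too, but if its measured value is already limited by sequencing depth, it has little room to rise, and the contrast shrinks.

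For illustration, suppose you downsample to 20,000 molecules and get inverse Simpson values of 10,000 at baseline and 1,000 on day 12. Pooling eight mice with no shared clones gives roughly 18,000 and 6,000 at that same depth. Your tenfold difference has become threefold. Much deeper sampling or substantial sharing of expanded clones could preserve it, so this is a risk, but one large enough to consume your twofold margin.

You can settle it without another animal. Combine the pilot's day 12 UMI counts in the proportions you would mix the RNA, do likewise for baseline, and downsample both pools to the core's working depth. Use their diversity metric and clonotype definition, and repeat for subsets of two, four and six mice.

I would choose day 12 for the terminal bleeds, and run that calculation before ordering the cohort, limiting each banked pool to a size that comfortably retains fivefold. I am quite sure about the day, but would not yet bet on an eight-mouse pool meeting your specification.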